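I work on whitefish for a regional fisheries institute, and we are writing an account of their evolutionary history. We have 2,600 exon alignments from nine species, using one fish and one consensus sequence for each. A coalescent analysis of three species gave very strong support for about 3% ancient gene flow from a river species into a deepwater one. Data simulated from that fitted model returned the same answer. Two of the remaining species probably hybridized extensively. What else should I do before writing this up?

Find out whether the result survives the other six species and their gene flow. With one sequence per species, bpp support for a few percent can disappear when species are added, return when other events are modelled, and disappear again in the full set. Your simulation cannot reveal this, because it contains only what your three-species model contains.

Begin with all nine species on a fixed tree, as these runs will take longest. Randomly assign the exons to two halves to reduce the cost and provide replication. Use a pilot to budget the time, which may be days per run.

Next, establish the major events elsewhere. Start with your suspected hybridizing pair, but consider ancestral branches and sister species too. Triplet summary tests are blind to exchange between sisters. Fit each candidate in both directions under `thetamodel = linked-msci`, which holds population size constant across the event. Where its time piles up at a species split, test the adjoining branch and then both positions together.

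In parallel, repeat your triplet with different third species. Build sets of about five that contain the river fish, the deepwater fish and the lineages involved in major events. Analyze these and the full set twice, once with those events and once without.

Score each direction using a uniform prior on the introgression probability φ. The Bayes factor is B ≈ Prior(φ<ε)/Posterior(φ<ε). Use ε = 0.01 and check 0.001. Above 100 the event is supported, at or below 0.01 it is rejected, and in between the run is inconclusive.

Finally, list φ, its interval and B by species set, model and half. State that introgression occurred only if support persists, including with nine species. Any conflict should be reported as unresolved, without picking a favourite run. The behaviour is not well understood, though chimeric consensus sequences and poorly estimated population sizes are suspected. Check both species' θ intervals, and seek phased data from more fish, particularly deepwater ones. That may help, but it has not been shown to.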